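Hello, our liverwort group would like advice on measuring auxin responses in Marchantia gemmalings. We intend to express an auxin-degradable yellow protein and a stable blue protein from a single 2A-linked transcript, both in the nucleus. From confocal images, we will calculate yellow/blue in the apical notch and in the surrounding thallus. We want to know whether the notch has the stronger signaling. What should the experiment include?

Include plants carrying the same construct minus the degron, so you can see how the ratio varies without auxin-triggered destruction. The shared transcript does not guarantee an even baseline. One yellow/blue 2A reporter reads low at the center of the Arabidopsis inflorescence meristem without a degron, and this remains unexplained. Whether anything similar occurs in a liverwort is unknown, so test it in your gemmalings.

Confirm that the control is expressed in the material you will image, then use identical microscope settings and processing for both lines. Measure nuclei in a single layer, line the images up on the notch, and express each ratio relative to its image's mean. Compare the maps by position. Don't rely on their quotient, since that correction is unvalidated and assumes a shared bias. Added auxin should reduce the ratio only in the sensor.

If the control is even across notch and thallus, accept a lower sensor ratio as stronger signaling. If the control also drops at the notch, obtain independent evidence, such as auxin-responsive transcription, before making that claim.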